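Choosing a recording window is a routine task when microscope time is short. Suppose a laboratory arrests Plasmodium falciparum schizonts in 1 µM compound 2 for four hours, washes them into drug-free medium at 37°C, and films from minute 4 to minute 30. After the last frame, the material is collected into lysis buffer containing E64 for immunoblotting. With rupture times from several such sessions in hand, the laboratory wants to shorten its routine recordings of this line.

A pilot gives the wrong window when the living parasites are exposed to E64 while being timed. The inhibitor slows the steps it still allows, so vacuole rupture and host membrane poration can appear about twice as late, and a window built around them can miss much of normal egress. In this workflow, E64 first meets the sample in the lysis buffer, after every event has been recorded. It cannot have affected the times, and the window can be taken straight from them.

First, express every rupture time in minutes since washout. Enter cells that had burst before the opening frame as "at or before four minutes", and count those that remained intact throughout.

Second, draw a cumulative rupture curve for each session. As a rough guide, control cells start to burst at around eight minutes, and most ruptures are over a little after twenty. The laboratory's own curves take precedence over these figures.

Third, keep the fixed start at four minutes. Starting later saves little time and sacrifices the earliest events.

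Fourth, place the end a few minutes beyond the point where the slowest session levels off. If any curve is still climbing at 30 minutes, the recording should not be shortened.

Fifth, keep the arrest duration and temperature the same in routine work, and always report the fraction unruptured at the end. Run a new full-length pilot for a new line or a different PKG inhibitor, since onset is later after compound 1, for example.

No repeat or correction is needed for the present data. Should the laboratory ever move E64 into the imaging medium, it should test the effect in a parallel dish, because findings on the delay are mixed from one group to another.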